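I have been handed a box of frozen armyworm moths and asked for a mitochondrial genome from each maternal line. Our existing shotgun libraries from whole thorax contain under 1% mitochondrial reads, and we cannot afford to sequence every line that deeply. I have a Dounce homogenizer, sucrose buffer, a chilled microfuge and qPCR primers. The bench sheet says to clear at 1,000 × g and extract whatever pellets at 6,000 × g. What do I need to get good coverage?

Shotgun reads sample whatever DNA lands in the pellet, and in moth thorax plenty of nuclear DNA stays suspended after 1,000 × g. That 6,000 × g pellet will probably be no richer in mitochondrial DNA than whole tissue, and possibly poorer. I should use that spin to remove nuclear material, keep its supernatant, and collect mitochondria at 13,000 × g. Since the force may differ between species, I will try 2,000, 4,000, 6,000 and 8,000 × g, compare both pellets with homogenate by qPCR, and choose the best final mitochondrial-to-nuclear ratio that leaves enough DNA.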